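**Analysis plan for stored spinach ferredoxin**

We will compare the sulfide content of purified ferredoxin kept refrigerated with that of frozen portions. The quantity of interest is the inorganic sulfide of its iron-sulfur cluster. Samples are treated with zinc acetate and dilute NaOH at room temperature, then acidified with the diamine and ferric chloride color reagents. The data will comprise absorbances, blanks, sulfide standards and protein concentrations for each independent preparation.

Release conditions would need special attention if we were using hot alkali to free sulfur covalently bound in protein. In that setting, ascorbate added as a reductant can sharply lower the yield, and the remedy is sustained heating with only trisodium phosphate, SDS and zinc.

Our target, however, is cluster sulfide, which is already inorganic and is liberated by acid at room temperature. There is no hot digestion to be suppressed. Introducing one could draw additional sulfide from the protein itself and confuse the answer. We will therefore use the usual acid-labile sulfide assay unchanged.

We will subtract the blank, fit a straight line to the standards and convert each absorbance to nanomoles of sulfide. Samples above the calibrated range will be repeated with less protein. Dividing by nanomoles of ferredoxin will give sulfide per molecule, for which the intact protein has a value of two. Technical replicates will be averaged, and we will report the mean difference between storage conditions, paired by preparation, with its 95% confidence interval.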